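Anyone staining for senescence would assume that fewer blue cells means fewer senescent cells. Yet a day of the lysosome inhibitor bafilomycin can almost erase the stain a week later, while the cells otherwise still look senescent. The colour comes from a lysosomal enzyme, which probably remains disrupted. More generally, a drug can disable whatever generates your signal.

Please bear that in mind for proteomics submissions like this one.

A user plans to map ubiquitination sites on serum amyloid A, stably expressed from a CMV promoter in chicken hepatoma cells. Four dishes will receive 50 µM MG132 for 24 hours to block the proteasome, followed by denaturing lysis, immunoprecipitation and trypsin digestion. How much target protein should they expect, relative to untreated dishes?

Here too, drugged cells must generate the material, and anything that slows them shrinks the signal. MG132 corresponds to bafilomycin, and continued expression to the staining enzyme. Expect less target, with the risk that real sites go undetected. Unlike a lost stain, missing material can't be remedied by switching readouts, so change the treatment.

CMV does not guarantee a steady transcript. Under these conditions, transgene mRNA can decline and protein can fall severalfold in both lysate and medium. This rests on little evidence and is unexplained. Before submitting, test 1–10 µM for 2–8 hours alongside vehicle. Send us the gentlest condition that builds up polyubiquitin with viability and transgene mRNA intact, together with a blot confirming recovery of your target.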